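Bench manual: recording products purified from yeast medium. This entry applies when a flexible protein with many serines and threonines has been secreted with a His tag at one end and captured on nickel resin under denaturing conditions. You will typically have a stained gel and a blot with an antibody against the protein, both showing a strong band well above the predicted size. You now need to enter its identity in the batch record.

Flexible serine- and threonine-rich chains invite both cleavage and O-glycosylation, so even your highest band may be a fragment.

1. Probe for the tag directly. Tagless pieces can bind nickel even in guanidine, probably through their own clustered histidines.

2. Obtain Edman starts for all major bands, because sugars can more than hide lost length. Residues from the start to the construct's end, times roughly 110 Da, give the maximum polypeptide mass.

3. Record "possibly truncated" until you have evidence for both termini, since neither mobility nor capture establishes completeness.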